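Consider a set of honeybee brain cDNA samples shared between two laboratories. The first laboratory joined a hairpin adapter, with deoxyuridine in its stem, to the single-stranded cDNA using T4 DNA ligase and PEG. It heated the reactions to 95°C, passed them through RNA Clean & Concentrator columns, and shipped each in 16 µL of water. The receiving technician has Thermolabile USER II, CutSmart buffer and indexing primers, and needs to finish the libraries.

These samples can be digested as they arrive. To each tube, add 2 µL of 10× CutSmart and 2 µL of USER II (1 U/µL), then incubate for 15 minutes at 37°C. Most of the ligated hairpins should open.

The history of such a sample matters because this enzyme performs badly on product still sitting in a heat-inactivated T4 DNA ligase and PEG reaction. Roughly nine in ten ligated molecules remain uncut there, however well free adapter is cut in ligation buffer. Material in that state needs purification before digestion.

The honeybee samples, however, went through a suitable column before shipping and are now in water. The ligation mixture is gone, and the digest will take place in fresh buffer. Repeating the purification beforehand would discard about another tenth of the product, perhaps more at trace levels, and solve nothing.

After digestion, carry out the normal column cleanup to remove most short adapter fragments, which might otherwise form dimers with primers. Then titrate the cycle number and amplify with the indexing primers.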